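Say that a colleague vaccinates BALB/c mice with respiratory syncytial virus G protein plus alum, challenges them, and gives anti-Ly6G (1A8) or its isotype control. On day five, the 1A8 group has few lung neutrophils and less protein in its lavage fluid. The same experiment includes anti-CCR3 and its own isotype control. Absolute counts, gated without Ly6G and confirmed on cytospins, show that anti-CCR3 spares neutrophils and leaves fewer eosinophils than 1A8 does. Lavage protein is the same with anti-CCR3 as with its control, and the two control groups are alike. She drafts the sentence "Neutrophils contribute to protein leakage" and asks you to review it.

Her sentence is supported, and the review can be short.

A 1A8 result needs care when the lungs are full of eosinophils and neutrophil loss is the only thing that has been confirmed. In this vaccination model, the antibody lowers eosinophils too, so an effect of losing them could be credited to neutrophils. What matters is whether eosinophil loss could account for the change in lavage protein, and her existing groups answer that.

First, look at how the cells were counted. She used absolute numbers, kept Ly6G out of the gates and confirmed identities on cytospins. Her counts therefore include eosinophils that carry Ly6G, and her neutrophils cannot have seemed to vanish merely through masking of the epitope by injected antibody.

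Second, look at the depth of depletion. For each antibody, percent loss is 100 × (1 − treated count / isotype count). Her control groups are alike and anti-CCR3 leaves fewer eosinophils, so it removes them at least as thoroughly as 1A8 does. It also leaves the neutrophils in place.

Third, compare each antibody with its own control on the outcome. Protein leakage falls with 1A8 and is unchanged with anti-CCR3. Taking away even more eosinophils than 1A8 removes does not reproduce the effect, so eosinophil loss does not explain her result. This reasoning holds however 1A8 comes to lower eosinophils.

She can now finish the analysis in the usual way. She should plot lavage protein for each mouse, give the difference between 1A8 and its isotype control with a confidence interval, and show the anti-CCR3 comparison and the cell counts beside it. No further group or stain is needed. Approve the statement that neutrophils contribute to protein leakage in this model.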